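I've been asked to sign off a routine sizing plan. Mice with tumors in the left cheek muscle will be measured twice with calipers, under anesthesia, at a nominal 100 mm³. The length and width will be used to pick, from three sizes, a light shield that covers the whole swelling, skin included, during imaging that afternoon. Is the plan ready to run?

These readings will span several tissues at once, which gives me pause. Whenever a sum is assigned to just one of its ingredients, that ingredient gets inflated. With cheek tumors, muscle contributes so much that a reading near 100 mm³ may contain hardly any tumor. If we were enrolling by tumor burden or calculating fold-change, I'd want imaged baselines.

But nothing here gets assigned to the tumor. The shield must cover the entire bulge, and a bulge made mostly of muscle needs the same shield as one made mostly of cancer. The calipers may well include normal tissue, and that can't change which size fits.

I'll approve it as written. We'll take the two readings, record length and width in millimeters, and choose the smallest shield that covers both dimensions.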